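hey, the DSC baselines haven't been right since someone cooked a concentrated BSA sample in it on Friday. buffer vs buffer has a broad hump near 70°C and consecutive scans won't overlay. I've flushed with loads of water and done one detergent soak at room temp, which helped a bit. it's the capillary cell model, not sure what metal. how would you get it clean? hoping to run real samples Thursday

That sounds like baked-on BSA, and since cold detergent helped, hot detergent is your best bet.

- Fill both cells with 10 to 20% Contrad 70 or Decon 90, if the manual allows it, and hold at about 60°C for an hour with the pressure cap off. Cool, then flush with at least 500 mL of water.
- If the hump remains, digest it with 1 mg/mL pepsin in 0.1 M acetic acid and 0.5 M NaCl at 30 to 37°C for three hours or overnight. Rinse, then repeat the detergent.
- If that fails, ask the manufacturer for the cell material and their stronger cleaning procedure. MicroCal capillary cells are tantalum and TA Nano DSC cells are platinum. Avoid NaOH or strong acids until you know, as strong alkali attacks tantalum.

Clean the loading syringe too, then run fresh, degassed buffer in both cells overnight. Ignore the first two or three scans, which often differ after cleaning. You're ready when the rest overlay without the hump. If the hump goes but scans still wander, check for bubbles or a leaking pressure seal.

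Start today so that Wednesday night is free for baselines.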